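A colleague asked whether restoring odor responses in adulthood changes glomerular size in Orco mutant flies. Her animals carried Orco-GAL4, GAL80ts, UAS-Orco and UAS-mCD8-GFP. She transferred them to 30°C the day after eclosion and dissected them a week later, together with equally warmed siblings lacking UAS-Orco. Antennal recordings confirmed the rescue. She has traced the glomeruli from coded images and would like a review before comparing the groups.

The proteins being induced here are Orco and GFP, which settles the question about her schedule. A warm week starting in young adults is risky when it drives tetanus toxin light chain, since axons injured by the toxin can pass for axons remodeled by silence. None of her flies express it. She therefore has no reason to repeat the work with aged animals and gentler induction. Her siblings control for the heat, and her recordings establish rescue. She should go ahead with the volume comparison as planned.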